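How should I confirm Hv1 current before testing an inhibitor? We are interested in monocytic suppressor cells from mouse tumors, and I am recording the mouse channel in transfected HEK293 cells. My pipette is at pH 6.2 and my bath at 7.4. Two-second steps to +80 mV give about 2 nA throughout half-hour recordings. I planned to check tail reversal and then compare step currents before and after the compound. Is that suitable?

These currents arise when depolarization opens Hv1 and protons leave the cell. On repolarization, the channels take time to close, producing a tail whose direction depends on the proton gradient.

That tail becomes unreliable in freshly sorted monocytic suppressor cells, where total current is often below 100 pA. Leak then pulls apparent reversal toward zero, and long pulses seem poorly tolerated, so leak-corrected ramps and other identity checks are needed. Your transfected cells sustain 2 nA for half an hour. Go ahead with steps and tails.

1. Use strongly buffered solutions with impermeant ions, compensate series resistance, and correct for junction potentials.
2. Hold at −80 mV and record a step family. Estimate leak from subthreshold steps, and allow enough recovery between pulses, because large proton currents can raise internal pH.
3. Open the channels with a fixed prepulse, then return to voltages on either side of the predicted reversal. Find where the tail changes sign.
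4. Compare that voltage with E = −59 × (outside pH − inside pH) mV, which is about −70 mV for your solutions. Repeat at another bath pH. A modest shortfall can reflect proton depletion, so try a smaller prepulse if you see one.
5. Return to pH 7.4 and repeat one test step until its amplitude is steady. Apply the compound to plateau, then report I(drug)/I(baseline) alongside vehicle controls of equal duration.
6. Repeat the step family and reversal measurement in the compound. These help separate reduced conductance from shifted gating or a change in internal pH.
7. Finish with 200 µM ClGBI as supporting evidence, since it washes out slowly. Check untransfected cells for background current too.

Your plan provides direct evidence of proton selectivity and shows activation kinetics, both of which you would weaken by switching to ramps alone.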